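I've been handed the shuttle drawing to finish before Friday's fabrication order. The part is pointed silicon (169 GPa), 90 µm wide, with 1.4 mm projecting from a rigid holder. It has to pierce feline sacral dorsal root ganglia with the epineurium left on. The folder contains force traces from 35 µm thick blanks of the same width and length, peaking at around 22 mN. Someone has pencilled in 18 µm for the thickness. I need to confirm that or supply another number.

Where did 18 µm come from? The buckling load is π²EI/(KL)², with I = wt³/12. Using the usual pinned tip, K = 0.7, I get 76 mN, which must have looked generous.

But what would pin it? I'm pushing on a tough, rounded body that moves. The point could slide off, or bite and be carried sideways as the ganglion turns. I can't control which happens, so I have to start from a free tip, K = 2. That gives only 9.3 mN. Compromising on K = 1 would pass the drawing at 37 mN, but it still assumes that the tip stays in line. I'm rejecting 18 µm.

Can I trust the force? Flimsy blanks would have recorded only the easy punctures. These carry about 68 mN even with a free tip, so I'm comfortable starting at F = 22 mN.

Solving t = [12F(2L)²/(π²Ew)]^(1/3) gives 24 µm. Pinning would have given 12 µm, with an eighth of the stiffness.

Next I should update F for the new section and solve again. A 24 µm shuttle should enter somewhat more easily than the blanks, so I'll keep 22 mN as a conservative estimate until I can measure it.

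I still have no safety margin, since K = 2 merely describes contact that can really occur. Doubling the load for scatter gives just over 30 µm, and allowing for fabrication tolerance brings me to 32 µm. If that proves too damaging, I'll try less overhang, a stiffer material or a T-shaped rib, without lowering K.

The evidence behind this is slim, the slipping mechanism is partly inferred, and breathing motion is untested. I'll request repeated insertions into fresh ganglia at our surgical angle, with force and video, because a clamped flat phantom could hide the movement. I'll score sudden force drops as punctures and bowing without a drop as buckling, then compare any failure loads with K = 0.7, 1 and 2.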